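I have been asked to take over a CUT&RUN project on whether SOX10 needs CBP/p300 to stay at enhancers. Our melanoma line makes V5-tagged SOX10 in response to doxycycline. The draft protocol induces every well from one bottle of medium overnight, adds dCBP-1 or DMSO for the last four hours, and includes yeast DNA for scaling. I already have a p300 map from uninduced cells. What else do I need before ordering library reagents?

I need to know how much tagged SOX10 each arm actually contains. One bottle of medium guarantees equal doxycycline, but even a few hours without CBP/p300 can push a transgene's expression up. Below saturation, my fragment yield should roughly follow the amount of protein times binding per molecule, just as in ChIP. Half as much protein again would cancel a one-third drop in binding. The yeast DNA corrects for sample handling and knows nothing about SOX10 supply. I cannot safely divide by a band intensity afterwards either, since binding may saturate or be cooperative.

So this is my order of work.

1. I will rehearse the exact schedule and quantify nuclear V5 in both arms by immunoblot, within the linear range.
2. If the bands differ, I will run a doxycycline series with dCBP-1 and pick the dose that reproduces the DMSO level, preferably close to natural SOX10 expression. If they agree, the draft doses can stay.
3. I will run CUT&RUN at the chosen doses, saving cells from that batch to confirm equal V5 and loss of CBP/p300.
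4. I will compare signal at the sites my uninduced map calls p300-rich, and separately at p300-poor sites. Counting peaks could mislead me, because a displaced protein can scatter over many weak sites.
5. I will seek the same answer with a catalytic inhibitor such as A-485, checking protein levels afresh.

The evidence for the rise comes from a single cell line, and the masking is an inference, so my own blot has to decide whether any adjustment is needed. If signal falls with protein matched, that supports dependence. If it holds and depletion is verified, I can call CBP/p300 largely dispensable for keeping SOX10 bound during those four hours.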